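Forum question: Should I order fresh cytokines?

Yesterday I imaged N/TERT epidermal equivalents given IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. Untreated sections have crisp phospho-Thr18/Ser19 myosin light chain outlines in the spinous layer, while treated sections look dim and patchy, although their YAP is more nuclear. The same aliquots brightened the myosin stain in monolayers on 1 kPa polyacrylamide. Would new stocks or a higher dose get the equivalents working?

Best answer: They may be working already. That cocktail can decrease myosin phosphorylation in stratified tissue while increasing it in monolayers, even at 1 kPa. YAP moves into nuclei in both settings, so it gives you no reason to expect brighter myosin staining.

Keep the dose and check the equivalents for IL-8, CCL20 or IL-36γ induction. Then compare background-subtracted epidermal intensity with untreated equivalents and score border continuity. If inflammatory markers rise and the dimming recurs in independent cultures, report a decrease. Those repeats matter, because the reversal has had little testing across cell lines.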